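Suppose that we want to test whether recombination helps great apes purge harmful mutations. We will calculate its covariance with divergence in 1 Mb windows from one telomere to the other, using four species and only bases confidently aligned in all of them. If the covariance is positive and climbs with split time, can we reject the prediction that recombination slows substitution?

Poorer alignment of distant species is the obvious concern, but restricting all pairs to the same reliable bases addresses it.

The subtler difficulty is that one figure nets out contributions that may have opposite signs. An antibody recognising both singly and doubly phosphorylated protein illustrates this: one form can rise as the other falls, leaving the signal steady.

Here the ends, with abundant recombination and slightly faster divergence, can outweigh the interior entirely. We might reject a prediction that holds over much of the chromosome.

The middle half can have a negative covariance that falls with split time despite a climbing total. Because laboratories report differing results, calculate both, and confirm the interior sign at several cutoffs. Check whether exon density or GC content explains any decline. If it survives, report it separately as consistent with purifying selection, although mutation rate variation remains possible.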